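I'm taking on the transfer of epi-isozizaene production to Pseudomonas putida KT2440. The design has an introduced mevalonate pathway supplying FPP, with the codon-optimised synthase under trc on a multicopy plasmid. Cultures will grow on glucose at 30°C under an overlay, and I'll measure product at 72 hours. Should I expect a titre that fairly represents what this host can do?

The design adds a lot of supply and simply assumes enough demand. Where the final catalyst is in short supply, output reports its abundance, and the queued intermediate may suppress earlier reactions too.

In E. coli, this synthase appears to be limiting under trc despite optimised codons and high copy number, probably with FPP inhibiting mevalonate kinase as well. I suspect a low titre here too, and I could wrongly blame P. putida. Promoters behave differently between hosts, so I can't predict the shortfall.

The E. coli remedy is T7 for the synthase in a DE3 host, with the upstream genes kept moderate, and it gives about three times the product. KT2440 lacks T7 RNA polymerase, so I'll need a derivative that expresses it. In that one background, with identical upstream genes, I'll compare trc and T7 over 72 hours. More soluble synthase, less FPP and higher titre would confirm my suspicion.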